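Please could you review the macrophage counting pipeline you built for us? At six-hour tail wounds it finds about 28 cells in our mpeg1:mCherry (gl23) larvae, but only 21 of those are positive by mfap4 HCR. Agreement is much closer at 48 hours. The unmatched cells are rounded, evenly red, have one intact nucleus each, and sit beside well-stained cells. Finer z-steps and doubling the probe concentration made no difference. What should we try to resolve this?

The extra seven are most likely neutrophils. The gl23 line labels a subset of them, so counting every red cell overestimates macrophages at six hours, when neutrophils peak. Rounded cells that are largely gone by 48 hours fit that well. Single intact nuclei and even fluorescence argue against fragments or engulfed red debris, while the well-stained neighbours and your two tests argue against an imaging or probe problem.

To confirm, repeat the six-hour HCR with mfap4 plus mpx or lyz in a separate channel, keeping native mCherry and DAPI. Ten or so larvae should show the pattern, and I'd include uncut and 48-hour siblings. Mark the unmatched cells before viewing the neutrophil channel, and score overlap in single planes. If you have mpx:GFP fish, a cross gives you the same test live, with single-transgenic siblings to check bleed-through. Whether such neutrophils express native mpeg1 or just the transgene is unclear. An endogenous mpeg1 probe in a second set would help distinguish these, though the counting fix is the same.

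If the cells lack neutrophil markers, the next candidate is macrophages with low mfap4 during early activation. They should be positive for another macrophage marker such as csf1ra, in which case your count of 28 stands and the reference stain needs broadening. If they have neither marker, use L-plastin staining and a short timelapse to establish whether they are leukocytes or stationary skin cells.

If they are neutrophils, add mpx:GFP to the pipeline and count red-only cells as macrophages, including those with just green inclusions. Count cells filled with both colours as neutrophils, recording their fraction in each group. Alternatively, count by mfap4 HCR or a validated mfap4 reporter. I wouldn't filter by roundness or tune the segmentation until it gives 21, because activated macrophages also round up. Nor would I subtract a fixed 25%, since the fraction changes with time and may change with treatment.

For now, label the output as mpeg1:mCherry-positive cells, and revisit any conclusion that rests on a six-hour difference of this size.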